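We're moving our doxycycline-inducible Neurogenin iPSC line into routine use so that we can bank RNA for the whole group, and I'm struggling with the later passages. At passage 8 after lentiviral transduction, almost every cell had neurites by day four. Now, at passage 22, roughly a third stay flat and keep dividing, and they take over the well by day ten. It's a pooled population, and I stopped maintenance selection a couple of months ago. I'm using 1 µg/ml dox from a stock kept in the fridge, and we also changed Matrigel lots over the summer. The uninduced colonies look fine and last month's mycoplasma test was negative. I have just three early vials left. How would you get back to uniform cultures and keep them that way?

I'd restart from one early vial under selection. Most likely, cells that silenced or never carried rtTA or Neurogenin have expanded in your pool. Old dox could contribute, while Matrigel is unlikely to be responsible.

Make fresh dox and freeze single-use aliquots protected from light. Induce passage 22 cells with old and fresh stock at 1 µg/ml, and fresh at 2 µg/ml, then stain for Neurogenin at 24 to 48 hours. Rescue by fresh stock implicates the dox, whereas a persistent negative fraction points to the cells.

Thaw with ROCK inhibitor, allow recovery, and select for both vectors where the markers permit. Within two or three passages, freeze about 20 master vials, check the karyotype, and make a working bank. Maintain selection and rethaw every eight to ten passages.

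If puromycin resistance is linked to Neurogenin expression, apply about 1 µg/ml on days one to three of induction to remove nonresponders. Two days of 1 to 2 µM Ara-C from around day four clears remaining dividers, but treat every batch identically because it can affect expression.

If drift returns, screen clones or move to an AAVS1 or CLYBL knock-in, which is usually more stable. Keep RNA from the mixed cultures out of the bank, and check each new lot for MKI67 and POU5F1 before pooling.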